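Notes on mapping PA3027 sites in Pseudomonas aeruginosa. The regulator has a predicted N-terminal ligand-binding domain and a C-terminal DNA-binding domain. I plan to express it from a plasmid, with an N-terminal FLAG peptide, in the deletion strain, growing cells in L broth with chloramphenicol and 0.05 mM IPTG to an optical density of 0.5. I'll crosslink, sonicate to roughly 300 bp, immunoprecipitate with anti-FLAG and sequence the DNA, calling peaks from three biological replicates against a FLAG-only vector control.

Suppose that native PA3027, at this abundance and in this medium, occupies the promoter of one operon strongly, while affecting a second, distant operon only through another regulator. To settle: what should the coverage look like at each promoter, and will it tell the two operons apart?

The first thing to consider is whether tagged PA3027 will bind as the native protein does. A tag could disturb folding or ligand sensing, but FLAG is only eight residues long and sits at the opposite end from the DNA-binding domain. It would have to remove most of the binding to erase a strongly occupied site, which is unlikely. Restored expression of the target operon would confirm that the fusion works.

Your control shares the medium, antibiotic, IPTG and antibody background, so those effects should largely cancel. Transcription won't cancel exactly, because both operons may be expressed differently when PA3027 is present, and heavily transcribed DNA can be recovered nonspecifically. However, that usually gives modest, broad enrichment across gene bodies, which is unlikely to resemble a strong promoter peak. The intermediate regulator carries no FLAG, so its site won't be pulled down unless it physically associates with PA3027, and nothing here suggests that.

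Expect a clear peak a few hundred base pairs wide, centred near the binding site in the first promoter, and coverage close to the control at the distant promoter. That will tell the two operons apart, although you will need expression data to show that the second responds to PA3027 at all.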